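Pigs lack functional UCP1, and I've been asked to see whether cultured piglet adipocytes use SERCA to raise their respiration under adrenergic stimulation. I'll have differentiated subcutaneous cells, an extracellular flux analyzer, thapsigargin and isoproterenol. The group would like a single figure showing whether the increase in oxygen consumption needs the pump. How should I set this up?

The tempting figure is two bars showing the isoproterenol increment after pretreatment with drug or vehicle. But a shorter bar could mean either a lower peak or a higher start. In primary brown adipocytes from UCP1-knockout mice, thapsigargin produces the higher start with no drop in the peak, and the increment looks inhibited. I can't assume that carries over to pig cells or to my medium, so my run has to show which end moves.

That means the drug goes in while the instrument is measuring. I'll take untreated readings first, inject thapsigargin or vehicle on the same plate, follow the wells for sixty minutes, and then stimulate. I'll borrow 5 μM thapsigargin and 100 nM isoproterenol from the mouse conditions as starting doses. For every well I want two differences: the peak less the untreated rate, and the peak less the rate at the end of the drug hour.

I should also reserve wells for FCCP. If isoproterenol already drives these cells as fast as they can respire, equal peaks tell me little.

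Could I just trust the difference from the untreated rate? Not alone, because it lumps together whatever the two compounds do. Conceivably thapsigargin removes SERCA-linked respiration and makes up the amount elsewhere. I'll therefore order siRNA against pig ATP2A2, allow 72 hours for knockdown, and measure the fall in expression. In separate wells I'll chelate calcium with 20 μM BAPTA-AM for an hour, using a calcium indicator to verify buffering. I want both because a different SERCA isoform might take over after knockdown. A response that persists through both would argue against a large role for the pump.

With a steady baseline, the two-bar calculation is fine. With a lowered peak, I'll check for toxicity and confirm dependence through those other tests. With a raised baseline and a preserved peak, I'll plot both differences and make no claim about SERCA until knockdown and chelation are done.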